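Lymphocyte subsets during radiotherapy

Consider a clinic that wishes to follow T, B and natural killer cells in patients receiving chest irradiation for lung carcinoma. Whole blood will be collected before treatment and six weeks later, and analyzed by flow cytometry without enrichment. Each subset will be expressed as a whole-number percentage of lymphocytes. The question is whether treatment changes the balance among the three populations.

The standard CD45 gate is appropriate for this measurement. Some circulating tumor cells in lung cancer do stain for CD45, and equating that marker with leukocytes causes losses when tumor cells are the object of the assay. Here the object is the lymphocyte population, which numbers hundreds of thousands per milliliter even when considerably depleted. A few tumor cells would leave the rounded percentages unchanged, even if all fell inside the gate.

1. Collect blood into EDTA, keep it at room temperature, and stain within the period validated for the reagents.

2. Run the cytometer's daily quality checks, confirm compensation, and include a control blood with established subset ranges.

3. Mix 100 µL of blood with titrated antibodies against CD45, CD3, CD19, CD16 and CD56. Incubate for 15 to 20 minutes in the dark.

4. Lyse the red cells according to the reagent instructions.

5. Plot CD45 against side scatter, and draw the lymphocyte gate around the bright, low-scatter cluster. Take care to leave out monocytes and debris, which are plentiful enough to distort the denominator.

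6. Acquire at least 5,000 lymphocytes. Radiotherapy often lowers their concentration, so allow longer for the second sample.

7. Identify T cells as CD3-positive, B cells as CD3-negative and CD19-positive, and natural killer cells as CD3-negative with CD16 or CD56.

8. Divide each subset count by the lymphocyte count and multiply by 100. The three percentages should sum to within about five points of 100. If they do not, review the gate and staining.

9. Subtract each patient's baseline percentages from the six-week values, using the same gating rules for both visits.

For this clinic, accept the CD45-bright, low-scatter cells as lymphocytes and report the paired changes from the routine panel.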